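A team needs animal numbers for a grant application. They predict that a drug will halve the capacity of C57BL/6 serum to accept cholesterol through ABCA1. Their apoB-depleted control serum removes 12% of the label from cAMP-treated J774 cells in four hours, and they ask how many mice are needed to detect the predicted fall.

The serum is murine, so ABCA1 probably contributes little. Label leaves by background routes, B, and induced ABCA1, A. Treated wells measure B + A and untreated wells measure B, so subtraction estimates A.

Expect A near 1 percentage point (range 0-2), severalfold below expectations from human serum. Halving it gives d = 0.5 points, whereas halving the total gives 6. For 80% power at 5% significance, each group needs roughly 16s²/d² mice, where s is A's between-animal standard deviation. This expectation is thinly supported, so pilot both conditions to estimate A and s.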